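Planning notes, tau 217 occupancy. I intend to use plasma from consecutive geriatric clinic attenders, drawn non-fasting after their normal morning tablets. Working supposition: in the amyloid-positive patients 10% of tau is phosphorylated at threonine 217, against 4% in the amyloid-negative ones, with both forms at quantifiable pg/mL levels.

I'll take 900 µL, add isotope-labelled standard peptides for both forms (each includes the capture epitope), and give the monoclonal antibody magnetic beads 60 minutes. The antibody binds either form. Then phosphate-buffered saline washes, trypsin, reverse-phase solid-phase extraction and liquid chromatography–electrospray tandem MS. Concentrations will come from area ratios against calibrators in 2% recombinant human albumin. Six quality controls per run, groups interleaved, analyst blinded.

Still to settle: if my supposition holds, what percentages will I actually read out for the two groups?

I should read about 10% in the amyloid-positive group and about 4% in the amyloid-negative group, calculated as phosphorylated tau divided by the sum of both forms.

The antibody captures both, and each has its own labelled standard present from before capture, so losses along the way largely cancel in the area ratios.

Could the morning tablets or breakfast shift these figures? Drugs and metabolites will far outnumber tau molecules, but they are very unlikely to block a specific antibody site, and the bead washes and extraction will remove nearly all of them. Any reduction in capture would also affect the standards, which carry the epitope. Remaining ion suppression acts equally on each peptide and its co-eluting standard, which also lets the albumin calibrators serve for plasma. A false signal would require a compound to survive the cleanup and match the peptide's retention time, precursor mass and fragment masses, which is remote.

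I'll keep the non-fasting draws and usual medication, and expect a roughly 2.5-fold difference, with ordinary assay scatter.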